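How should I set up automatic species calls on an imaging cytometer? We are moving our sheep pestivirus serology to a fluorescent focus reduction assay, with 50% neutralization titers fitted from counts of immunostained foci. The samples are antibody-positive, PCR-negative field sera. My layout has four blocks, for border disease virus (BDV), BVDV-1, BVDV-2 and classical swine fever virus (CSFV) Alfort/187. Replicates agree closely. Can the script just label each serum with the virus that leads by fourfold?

Change the layout first, because precise counting cannot reveal a response to a strain you left out. Sheep that have had a CSFV-related ovine pestivirus may neutralize genotype 2 CSFV powerfully, BDV moderately and genotype 1 strains such as Alfort/187 poorly. Your script would reproducibly label many of them BDV.

Give two genotype 2 strains, such as Diepholz and Catalonia01, permanent blocks, even if that takes another plate. Use two BDV strains, including a local one, and the ovine virus if available. Dilute far enough for every curve to cross 50%.

In the script, set each species' score to the maximum titer among its strains, never the mean. Call the closest match when the top score divided by the second is at least four, then check that flockmates agree. Block BDV calls whenever genotype 2 results are missing. Separately, flag genotype 2 titers at least fourfold above BDV and BVDV as suspected CSFV-related infection, for the veterinary authority to investigate.

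Supporting evidence is sparse, so check the calls against sera from sequence-confirmed infections.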